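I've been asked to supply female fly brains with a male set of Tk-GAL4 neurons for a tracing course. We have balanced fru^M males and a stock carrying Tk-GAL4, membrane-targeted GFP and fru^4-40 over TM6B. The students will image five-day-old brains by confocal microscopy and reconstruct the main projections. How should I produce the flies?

The obvious worry is whether the label will reach the branches, but membrane-targeted GFP is made for that.

Simply crossing the stocks means trusting one copy of a dominant allele to convert cells fully, and that can depend on the allele opposite. For these neurons, fru^M falls short when its partner is wild type. The reason is unknown, but that shortfall needs a wild-type fru allele in the daughters, so I should see where one could come from. The reporter parent passes on either TM6B or fru^4-40. Daughters without a balancer must therefore be fru^M/fru^4-40, exactly the females that match males in cell number and gross morphology.

The ordinary cross will do. I'll mate fru^M males to reporter virgins, select daughters lacking balancer markers as always, and dissect at five days. The students can expect about five or six cells per hemibrain.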